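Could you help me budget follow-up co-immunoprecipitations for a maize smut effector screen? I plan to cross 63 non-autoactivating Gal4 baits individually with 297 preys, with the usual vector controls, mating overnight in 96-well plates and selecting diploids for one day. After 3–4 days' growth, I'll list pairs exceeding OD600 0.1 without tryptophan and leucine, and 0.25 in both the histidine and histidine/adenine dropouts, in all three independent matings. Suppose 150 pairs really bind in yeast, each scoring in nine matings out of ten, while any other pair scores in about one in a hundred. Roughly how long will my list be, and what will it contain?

Imagine that your list turned out to be mostly false even though the vector controls were clean. One route would be sporadic growth striking the same pair three times, which deserves a calculation because you are testing 63 × 297, or 18,711 pairs. The 18,561 non-binders would give about 186 false positives in each mating round. With independent matings, though, the chance of scoring in all three is one in a million, giving about 0.02 false pairs in the whole screen. The per-mating rate would have to approach 4% to add even one, and 8% to add ten.

The other route is an error that repeats, such as a sticky prey or a contaminated stock used for all three matings. Empty-vector controls would catch a self-activating prey but could miss one that binds many unrelated baits. A single such prey could add dozens of entries, but your assumed rates leave no room for recurrent growth of non-binders, and promiscuous binding would already count among the 150. It would also be conspicuous as a prey paired with much of the bait collection, so it affects which hits you prioritise without changing this estimate.

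The larger cost of your rule is lost sensitivity. A real pair passes all three matings with probability 0.9 cubed, or 0.729, so you retain about 109 of the 150 and miss about 41.

Expect a list of about 110 pairs, roughly 98 to 120 allowing for chance, with almost certainly all of them real binders in yeast. Budget for about 110 to 120 pairwise co-immunoprecipitations plus controls, bearing in mind that binding in yeast does not guarantee recovery in another system. If you want more coverage, accepting two matings out of three would give about 146 real pairs and five or six false ones.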